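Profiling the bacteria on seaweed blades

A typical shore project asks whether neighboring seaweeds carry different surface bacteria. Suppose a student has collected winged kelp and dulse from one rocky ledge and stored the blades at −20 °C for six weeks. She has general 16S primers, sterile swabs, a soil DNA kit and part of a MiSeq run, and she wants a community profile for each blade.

Such profiles arise from every template the primers recognize, including chloroplast 16S genes. Swabbing breaks the alga's outer cells and collects their contents, so it is better to separate intact bacteria from the host before lysis. This remains possible after freezing.

Cut 1.5–5 g of thawed blade into similar pieces, excluding holdfasts and growth zones. Cover them with sterile phosphate-buffered saline containing 1% detergent–enzyme biofilm remover (BFR Peroxyvir), since buffer alone releases few cells. Shake at 180 rpm and 25 °C for two hours. Sediment the debris at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes at 4 °C.

Extract this pellet without beads, as soil kits can carry over more chloroplast DNA. Start with GeneJET Genomic for dulse and QIAamp Fast DNA Stool for the alginate-rich kelp, where a scant, clean extract can outperform a plentiful, inhibited one.

The supporting evidence covers few species, and recovery methods shift taxon abundances. Pilot triplicates with blanks, then adopt one procedure that works for both hosts before comparing them.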